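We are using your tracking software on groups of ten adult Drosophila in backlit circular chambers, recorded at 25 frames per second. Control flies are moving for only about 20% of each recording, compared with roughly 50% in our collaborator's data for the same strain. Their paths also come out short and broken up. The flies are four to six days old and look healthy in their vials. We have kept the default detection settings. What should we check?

My best bet is that the default detection settings are losing flies. Broken paths point that way, and if walking flies drop out or short fragments are discarded, measured activity falls too.

The quickest test is to watch a minute of video with the detections overlaid and plot the count per frame, which should stay at ten. If flies walk without being tracked, start with the first three checks. If they really are standing still, go to the fourth.

1. Check the threshold and size limits. Adjust them until each fly is one solid blob, including at the rim, and allow roughly half to one and a half times the typical fly area. If flies fade into the background or smear, even out the backlight, fix the gain and shorten exposure to a few milliseconds. Build any background image from frames spread across the recording so resting flies aren't absorbed.

2. Look at where tracks break. Breaks during fast walking suggest the linking distance is too small. At 25 frames per second, a fly walking at 30 mm/s covers 1.2 mm per frame, so try 2 to 3 mm and bridge gaps of about five frames. Breaks at the edge suggest a tight mask or wall climbing, which sloped walls reduce.

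3. Match the definition of moving. Use your collaborator's speed cutoff and smoothing, confirm the frame rate and millimetre scale, and make sure missing frames aren't scored as stationary.

4. Match the conditions. Record at about 25 °C, measured inside the lit chamber, and at the same time after lights on, avoiding the midday siesta. Allow at least a day after CO2, load by aspirator, and match sex, feeding and settling time. If your backlight is red or infrared, add even visible light, since near darkness can break walking into many separate bouts. Compare internal chamber heights too and aim for 3 mm, as a lower lid can make paths less straight, though it is unlikely to explain the low activity.

If it remains unclear, swap one video with your collaborator and each run your usual analysis. A difference that follows the video implicates the imaging or flies, while one that follows the analysis implicates the settings. Your existing recordings can probably just be retracked.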